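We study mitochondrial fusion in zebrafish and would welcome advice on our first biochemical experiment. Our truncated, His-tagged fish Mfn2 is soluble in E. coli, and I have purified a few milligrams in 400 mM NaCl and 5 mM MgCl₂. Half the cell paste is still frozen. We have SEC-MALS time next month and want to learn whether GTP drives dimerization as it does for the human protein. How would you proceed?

Begin by finding out what your protein already contains. Human MFN2 made your way holds on to E. coli nucleotide and emerges largely as dimers, so adding GTP reveals little. Denature some of your batch and look for GDP or GTP by ion-pair reversed-phase HPLC at 254 nm.

If either appears, process the remaining paste with both higher salt and no magnesium. Use HEPES at pH 7.5 with 2.5 mM β-mercaptoethanol, and stay at 4 °C. Hold NaCl at 1 M during lysis and the entire nickel step, then at 800 mM for overnight dialysis. Save magnesium and potassium for the sizing column, run in 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

This recipe is established only for a human construct and its mutants. Repeat the HPLC, and verify that the empty fish protein stays soluble and monomeric under assay conditions.

Finally, incubate 50 µM protein alone, with 500 µM GTP, or with 500 µM GDP for two hours at room temperature, and compare masses.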